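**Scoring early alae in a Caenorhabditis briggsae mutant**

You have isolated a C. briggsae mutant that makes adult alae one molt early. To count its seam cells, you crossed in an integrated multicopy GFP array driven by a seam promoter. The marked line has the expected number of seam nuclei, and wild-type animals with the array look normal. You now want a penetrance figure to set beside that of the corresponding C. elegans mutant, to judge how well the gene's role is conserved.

Score the mutant with and without the array before comparing species. In C. elegans lin-42 nulls, some multicopy hypodermal reporters remove most or nearly all precocious alae, while another leaves them intact. A similar effect in your line would look like evolutionary divergence. It has not been established in other species or timing mutants, so test for it without assuming it.

**Why your checks fall short.** Wild-type animals have no early alae to suppress, and seam counts can stay normal while alae disappear.

**Procedure.** Hatch both mutant lines onto plentiful food at low density. Confirm a staging landmark by following individuals through their molts. Under DIC, classify alae as absent, partial or complete, then compare the any-alae and complete-alae fractions by Fisher's exact test. About 20 animals per line will reveal a gross loss. Allow about 100 to estimate a middling frequency within ten percentage points.

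**If the lines differ.** Take penetrance from the unmarked mutant and keep the array for counting cells. Check that the C. elegans figure also comes from unmarked animals.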